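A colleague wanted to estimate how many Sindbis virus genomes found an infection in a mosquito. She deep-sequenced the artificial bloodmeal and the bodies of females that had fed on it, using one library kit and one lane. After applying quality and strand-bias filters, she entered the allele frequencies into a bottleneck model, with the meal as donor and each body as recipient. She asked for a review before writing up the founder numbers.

The donor frequencies need checking first. Some bloodmeal batches carry false, rare G>U calls that pass these filters, and their absence from bodies makes the bottleneck look too narrow. Oxidation in blood is suspected but unproven. Compare all twelve substitution rates across meals and bodies, calculating X>Y as Y bases at consensus X sites divided by total depth there. If only the meal has excess G>U, refit using an unaffected meal from that stock, or the sequenced stock itself. If the spectra are comparable, keep the baseline.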